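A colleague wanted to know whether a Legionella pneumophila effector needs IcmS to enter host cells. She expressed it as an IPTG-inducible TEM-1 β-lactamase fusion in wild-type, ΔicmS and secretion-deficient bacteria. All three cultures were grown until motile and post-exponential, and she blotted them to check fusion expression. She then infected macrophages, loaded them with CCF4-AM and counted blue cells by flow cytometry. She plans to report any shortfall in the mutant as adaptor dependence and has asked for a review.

The infections need repeating with younger cultures. As ΔicmS cells enter stationary phase, the ClpAP protease degrades DotL, the coupling protein of the Dot/Icm system. Export then falls even for effectors that need no adaptor. The wild type keeps its DotL, so matching growth phase and expression leaves the comparison unfair. The loss happens before infection and affects a β-lactamase readout as well as a cAMP one.

Dot/Icm already works during exponential growth, and IPTG supplies the fusion, so she can proceed as follows.

1. Sample wild type and mutant hourly from early exponential into stationary phase. Record density and blot equal cell amounts for DotL to see when it declines.
2. Induce fresh cultures in early exponential phase for about 2.5 hours, using enough IPTG for comparable, detectable fusion levels. This duration is a working choice.
3. Harvest in late exponential phase, while density is still rising and the mutant has wild-type DotL levels. This step matters most. Do not wait for motility, and start induction sooner if it would overrun.
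4. Prepare RalF fusions as independent controls and SdeA fusions as dependent controls in the same way.
5. Wash the bacteria, spin equal numbers onto macrophages and infect for one hour. Load the dye and count blue cells, using a bacterial dose that does not saturate the readout.
6. With the secretion-deficient strain as background, calculate (mutant signal − background) / (wild-type signal − background).

RalF should be near one and SdeA far lower. If RalF drops despite equal expression, she should harvest earlier still. Only when both controls behave does a low ratio support dependence. The bias in her existing data has no known size, but she can estimate it by assaying RalF at both growth phases.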